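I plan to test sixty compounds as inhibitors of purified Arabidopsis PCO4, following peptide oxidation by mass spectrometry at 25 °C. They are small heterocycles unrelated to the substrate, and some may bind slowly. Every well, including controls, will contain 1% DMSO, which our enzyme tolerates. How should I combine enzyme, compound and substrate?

Solvent effects would be the common worry, but your DMSO is both tolerated and matched throughout.

Catching slow binders means leaving enzyme with a candidate before turnover starts, and such a wait can change the enzyme itself. When PCO4 waits with an unreactive imitation of its peptide substrate, it can run several times faster afterwards, probably because it retains a more active shape. That can disguise an inhibitor as an activator, so such mimics are screened by adding them with substrate.

The concern rests on substrate-like binding, however, and your heterocycles are not substrate mimics. Ordinary preincubation is reasonable. Hold the enzyme, with Fe(II) and ascorbate, in compound or vehicle for a fixed time, say six minutes. Start with substrate, compare initial rates with the vehicle wells, and confirm hits by dose-response.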